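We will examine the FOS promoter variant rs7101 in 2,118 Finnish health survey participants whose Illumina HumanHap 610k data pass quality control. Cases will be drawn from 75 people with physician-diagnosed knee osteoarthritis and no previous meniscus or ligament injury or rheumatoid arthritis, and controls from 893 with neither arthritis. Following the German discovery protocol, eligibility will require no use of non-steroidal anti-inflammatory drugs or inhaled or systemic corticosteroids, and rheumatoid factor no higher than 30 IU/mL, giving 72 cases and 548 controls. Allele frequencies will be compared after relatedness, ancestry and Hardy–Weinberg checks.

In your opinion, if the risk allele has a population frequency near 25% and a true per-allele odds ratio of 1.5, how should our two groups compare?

An odds ratio of 1.5 takes a control allele frequency near 25% to about 33% in cases, or roughly 48 of 144 case alleles against 274 of 1,096 control alleles.

The exclusions do stand out, removing 39% of controls but only 4% of cases. However, unequal losses bias allele frequencies only if exclusion is related to genotype. To erase the difference, the 345 excluded controls would need a frequency near 12%, which would require a strong effect of rs7101 on medication use or rheumatoid factor. Nothing here suggests one, and a weak relationship would shift the retained controls by only about a percentage point. Precision suffers little too, because the 72 cases are the limiting group.

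The straightforward expectation holds: the risk allele should be commoner in cases, about 33% versus 25%. At that result the 95% interval for the odds ratio would be roughly 1.0 to 2.2, with about a 55–60% chance of reaching two-sided significance at 0.05.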